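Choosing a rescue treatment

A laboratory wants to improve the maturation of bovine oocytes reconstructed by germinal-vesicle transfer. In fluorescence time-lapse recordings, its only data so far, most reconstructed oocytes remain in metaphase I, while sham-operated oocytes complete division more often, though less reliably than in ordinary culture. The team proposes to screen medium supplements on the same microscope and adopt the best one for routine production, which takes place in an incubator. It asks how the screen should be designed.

First establish that there is an arrest to rescue in the incubator. Reconstruction can heighten vulnerability to imaging, so even with identically filmed shams, the winning supplement might merely protect against the microscope.

Allocate reconstructed and sham oocytes from every collection to filmed and unfilmed culture, matching all other handling. At one fixed time, assess polar body extrusion and verify segregation on spreads. If unfilmed reconstructions still trail unfilmed shams, screen against that deficit without filming. If the confidence interval excludes any important deficit, drop the screen and make the imaging gentler.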